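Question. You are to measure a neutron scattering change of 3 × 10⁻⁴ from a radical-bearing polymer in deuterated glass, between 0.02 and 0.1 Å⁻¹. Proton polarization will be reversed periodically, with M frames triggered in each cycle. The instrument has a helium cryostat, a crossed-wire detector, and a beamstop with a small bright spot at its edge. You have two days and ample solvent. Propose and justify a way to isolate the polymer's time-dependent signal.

Model answer. The signal will be recognized only by its period, which the acquisition shares. Such a test rejects constant backgrounds and averages down random ones, but it accepts any instrumental effect with the same timing.

The detector is a candidate. Its pixels may be modulated by about 7 × 10⁻⁴, probably by the readout, with successive rows out of phase. The bright spot samples few rows, so it can appear to show changing transmission, and it contaminates low Q along its wires. Subtracting only the cycle mean could therefore inflate or erase the polymer's signal.

I would minimize the spot and not normalize frames by it. I would split the time between polymer and matched solvent to obtain comparable statistics, holding the microwave cycle, trigger, frames, geometry and beamstop fixed. For each, on a common scale, I would calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for frame k, then C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Both are needed, since artefact and signal can differ in phase. Assuming that the detector behaves identically in the two runs, the result is the polymer's C and S minus the solvent's at each Q.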